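Calipers are supposed to track tumor size. In the mouse cheek they grip surrounding muscle as well, so a nearly tumor-free animal can give a substantial reading, however carefully it is repeated. Any measurement that includes extra material exaggerates its target, most severely when the target is small.

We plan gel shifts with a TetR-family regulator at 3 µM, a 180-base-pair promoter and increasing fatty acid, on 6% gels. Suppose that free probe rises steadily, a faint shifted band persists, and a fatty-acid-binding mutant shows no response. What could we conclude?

The faint complex resembles the small tumor, while the rest of the apparently bound probe may be precipitate, included like muscle. A ligand that prevents precipitation frees probe while affinity barely moves, so claiming release could be wholly wrong. The mutant establishes only that fatty acid must bind, which both explanations require. Before claiming more:

1. Image the wells. Divide free, complex, smear and well signals by the DNA-only lane's total, and calculate the missing fraction.
2. Trace the freed probe. Falling complex supports release; steady complex with falling well or missing signal suggests solubilization.
3. Spin out precipitate and measure Kd in solution without ligand, with saturating ligand and with a nonbinding analogue.
4. Report weakened binding only if the change clearly exceeds replicate uncertainty and the analogue's effect.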